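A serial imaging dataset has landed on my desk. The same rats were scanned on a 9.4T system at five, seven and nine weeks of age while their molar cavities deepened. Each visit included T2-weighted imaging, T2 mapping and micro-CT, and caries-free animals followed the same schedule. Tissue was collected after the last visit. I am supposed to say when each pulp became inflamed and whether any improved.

The tempting first move is to plot peak pulp brightness, calling the first bright horn onset and any later fall recovery. Both calls could be wrong. Healthy horns are bright already, inflammation can advance with no detectable gain in peak, and a fall at an exposure suggests the most severe disease.

I will build each timeline from the shape of the signal instead. At every visit, I will take lesion depth from micro-CT and compare consecutive slices with controls of that age. The five-week scans stay separate because the apices may be open. I will record when brightness first extends beyond the normal horn and when a dark zone appears around an exposure. Neither date marks the earliest pulpitis, which can look normal.

For darkening, I will divide maximum pulp intensity just beneath the lesion by maximum deep masseter intensity in the same slice, after confirming that muscle T2 is stable.

These patterns rest on limited 7T evidence, so I will test my reading on held-out controls and the terminal histology.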